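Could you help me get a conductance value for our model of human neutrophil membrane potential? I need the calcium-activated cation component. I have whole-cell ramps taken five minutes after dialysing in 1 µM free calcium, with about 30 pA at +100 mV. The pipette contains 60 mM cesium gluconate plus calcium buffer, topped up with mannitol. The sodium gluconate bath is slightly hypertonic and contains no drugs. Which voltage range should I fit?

Record a new set with an anion channel blocker in the bath throughout, starting with 100 µM NPPB, before fitting anything. Dialysis opens LRRC8A anion channels in neutrophils without any swelling, and gluconate passes through them about one sixth as readily as chloride. Your model could therefore inherit an inflated conductance with the wrong voltage dependence.

1. Validate the blocker on your cation current, ideally in amphotericin perforated patch while raising calcium with an external stimulus. The anion current is essentially absent there, although you cannot set calcium through the pipette and the NADPH oxidase may switch on spontaneously. If NPPB interferes, test 10–20 µM DCPIB or stay with perforated patch. Tamoxifen acts slowly and later makes cells leaky, so leave it out.

2. Replace the mannitol with salt, keeping gluconate as the main anion on both sides. Aim for a pipette ionic strength near 150 mM, using I = ½Σcz², where c is each ion's concentration and z its charge. A solution as dilute as yours can enlarge the anion current severalfold.

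3. Add 100 µM free Zn²⁺ to the bath to suppress proton current. It will not remove anion current. Raise total zinc and calcium to allow for gluconate binding.

4. Follow pilot cells from break-in to your last time point. Look for a growing, outwardly rectifying component that activates instantly, has no tails and sags above about +90 mV. Low chloride, acidity and partial block accentuate the sag, but a flat trace does not clear the recording.

5. Swap bath gluconate for chloride, matching free divalents and correcting junction potentials. More outward current means block is incomplete. Loss of inward current in NMDG cannot establish what carries the outward current.

Support for needing NPPB in gluconate is qualitative, so judge the remainder in your own solutions. Fit the conductance once that remainder is negligible beside your signal.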